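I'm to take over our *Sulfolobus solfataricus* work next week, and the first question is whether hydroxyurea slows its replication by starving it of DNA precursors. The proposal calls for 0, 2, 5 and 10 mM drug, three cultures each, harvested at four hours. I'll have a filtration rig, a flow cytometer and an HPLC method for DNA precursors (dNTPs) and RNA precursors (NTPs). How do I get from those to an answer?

An extract's nucleotide content reflects both how many intact cells went in and how much each held. In this organism, hydroxyurea reduces viability along with raw dNTPs and NTPs. Against total NTPs, though, dATP, dGTP and dTTP go up about two- to threefold, while dCTP drops by as much as half. Raw peaks alone could talk me into claiming inhibition of ribonucleotide reductase (RNR), the enzyme supplying dNTPs.

First, I'll identify the lowest dose that slows replication and make that my main comparison with untreated cells. Even 5 mM kills some.

Second, I'll count intact cells at every harvest, using a dye that only damaged cells admit. Everything else depends on this count. I'll also record DNA content, since a changed cell cycle distribution can move average pools.

Third, I'll filter 2.7 × 10¹⁰ cells per sample and resuspend them in 0.7 mL of ice-cold 10% trichloroacetic acid with 15 mM MgCl₂. I'll quantify all eight nucleotides from each extract. Labs don't all get the same results, and slowed replication raises different dNTPs in different systems, so I want to see the pattern in our own cultures.

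Fourth, I'll multiply cells filtered by the intact fraction and divide summed NTPs by that number. If the answer is level across treatments, I'll calculate dNTP/(ATP + CTP + GTP + UTP) for each precursor and compare it with the untreated value. If it isn't, I'll work with dNTPs per intact cell. Shrinking NTP pools would fake a buildup, and swelling ones would fake a shortage, so even a low dCTP ratio must wait for this step.

Then I can decide. If dNTPs per intact cell are steady or higher, or only one dips modestly, I'll look for something other than general starvation. If any is markedly down, I'll assay RNR directly.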